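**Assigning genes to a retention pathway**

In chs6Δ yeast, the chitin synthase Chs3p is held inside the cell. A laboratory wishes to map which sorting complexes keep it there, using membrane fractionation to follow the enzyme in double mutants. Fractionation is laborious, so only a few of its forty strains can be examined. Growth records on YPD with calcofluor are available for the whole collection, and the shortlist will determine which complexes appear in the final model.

Rescreen the collection on synthetic complete agar containing 50 µg/mL calcofluor and 70 mM potassium phosphate, pH 7.0, before making the shortlist. The buffer prevents dye precipitation, and the medium reportedly increases chitin production. YPD at this dose can conceal partial suppressors, dropping real contributors from the model. At 100 µg/mL, it can inhibit mutants with unchanged chitin, adding false ones. Select strains showing reproducible, dye-dependent inhibition relative to chs6Δ, and verify increased chitin before fractionating. Supporting evidence is limited, so first check that the plates inhibit chs6Δ apl6Δ and spare chs6Δ apl1Δ.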